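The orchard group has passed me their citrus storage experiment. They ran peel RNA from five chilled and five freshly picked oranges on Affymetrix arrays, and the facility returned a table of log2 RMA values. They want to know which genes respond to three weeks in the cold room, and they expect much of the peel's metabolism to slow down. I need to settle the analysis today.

The usual first move is testing each gene, but lopsided regulation can leave intensity-dependent skew after RMA, making unchanged genes significant. I'll first plot chilled-minus-fresh means against average expression.

If that cloud bends, I'll drop controls and find 5,000 rank-stable probe sets: rank within arrays, discard those with the highest rank variance across arrays, and re-rank, making four equal cuts. Each probe set's reference r is its 25%-trimmed mean. For each array x, I'll fit lowess (span 0.25) to x − r against (x + r)/2 using only those 5,000, subtract the curve from every probe set, and then test.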